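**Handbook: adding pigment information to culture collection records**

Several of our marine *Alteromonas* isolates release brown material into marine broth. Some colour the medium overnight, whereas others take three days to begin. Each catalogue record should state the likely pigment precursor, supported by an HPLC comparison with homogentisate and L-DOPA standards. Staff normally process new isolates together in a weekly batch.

1. Record when each isolate first tints its broth, using uninoculated medium for comparison. Fast and slow isolates will need different collection times.
2. Regrow each one and withdraw an aliquot at that first tint. Homogentisate may be plentiful then and barely measurable 12 hours later, well before the colour is complete. A common end-of-week harvest could thus mislabel pyomelanin producers.
3. Add aliquots at six-hour intervals before and after the expected change. Support for this timing comes mostly from one *Aeromonas* strain, so marine isolates need their own check.
4. Immediately spin each aliquot for 10 minutes at 16,000 × g. Acidify the liquid with one-tenth volume of glacial acetic acid, spin again and hold at −20°C. This lets you batch the analysis without postponing collection.
5. Read homogentisate at 290 nm and L-DOPA at 260–280 nm, confirming identities with added standard. L-DOPA by itself is insufficient evidence, as unpigmented bacteria can release it too.
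6. Enter the collection time relative to colour onset. Mark homogentisate-negative isolates sampled only after onset as unresolved, because the precursor may already have been consumed.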